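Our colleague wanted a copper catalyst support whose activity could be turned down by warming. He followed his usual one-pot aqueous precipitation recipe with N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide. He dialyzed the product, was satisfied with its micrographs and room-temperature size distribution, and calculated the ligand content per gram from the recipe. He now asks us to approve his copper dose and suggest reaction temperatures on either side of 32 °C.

Neither choice can be made until the support's composition is known. His calculation assumes that the faster methacrylamide forms a core and VCL follows. With hydrophobic groups so near the backbone, VCL can instead be left out, giving tidy spheres of almost pure comonomer. He would then have several times the assumed ligand per gram and no thermal switch. Neither of his checks would reveal this.

We recommend the following work.

1. Dry some dialyzed, copper-free product thoroughly. Weigh m grams into deuterated chloroform with a known amount of benzyl benzoate, and acquire a quantitative proton NMR spectrum.
2. Look for poly(VCL) signals, then integrate a pyrazole peak above 6 ppm that is clear of the standard.
3. Obtain comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard), where I denotes an integral and H its proton count. Leaving crosslinker aside, VCL moles are v = (m − nM)/139.2, with M the comonomer molar mass. Compare n/(n + v) with 0.15.
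4. Measure hydrodynamic size at 20 and 50 °C. Constant size without poly(VCL) signals indicates exclusion. Growing size and polydispersity suggest aggregation, which can hide collapse.
5. If VCL is missing, remake the support, preferably with a long-spacer pyrazole methacrylate, which should incorporate close to feed. If this ligand is essential, use less or introduce it about three minutes after initiating VCL and crosslinker. Expect some remaining enrichment, tune the delay by NMR, and image the new particles.
6. Verify collapse through turbidity and fading poly(VCL) signals in heavy water, including recovery on cooling.

He can then base the copper dose on n/m and choose temperatures from a full heating curve. This advice rests on a small family of pyrazole monomers, so his own measurements should decide whether the present batch is usable.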